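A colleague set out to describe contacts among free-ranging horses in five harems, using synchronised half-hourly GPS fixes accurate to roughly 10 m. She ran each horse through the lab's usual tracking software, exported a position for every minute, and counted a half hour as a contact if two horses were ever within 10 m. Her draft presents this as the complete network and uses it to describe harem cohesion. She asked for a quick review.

These minute-by-minute positions arise from a movement model fitted to one horse's noisy fixes at a time. The fitted path can bypass those fixes, and nothing ties a mare to her harem. A displacement of several metres can therefore delete an observed contact. Counting any close minute sounds safe, but adjacent predictions move together, and all thirty may fall outside the threshold.

The network is useful for finding rare links between harems. It cannot yet support claims about cohesion, because constant companions may have lost more contacts than they gained.

She should calculate daily rates from the original fixes and match them to her rates for each pair. The revision should count added, missing, strengthened and weakened links, separately within and between harems, and show predicted spacing at observed contacts. Wherever harem-mates lose contacts, the raw rate belongs beside hers.

She should also vary the model and use 5 and 15 m thresholds. Neither version is known to be correct, so thinning simulated tracks of cohesive harems would help her gauge missed and false contacts.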